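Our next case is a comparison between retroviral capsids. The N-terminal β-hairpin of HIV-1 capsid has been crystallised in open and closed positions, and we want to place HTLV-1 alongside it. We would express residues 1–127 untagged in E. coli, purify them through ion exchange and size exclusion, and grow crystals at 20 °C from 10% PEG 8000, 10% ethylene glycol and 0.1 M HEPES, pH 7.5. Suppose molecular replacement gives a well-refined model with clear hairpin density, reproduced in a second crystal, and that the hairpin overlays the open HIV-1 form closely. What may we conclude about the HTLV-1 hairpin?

We may conclude that the HTLV-1 N-terminal domain forms an ordered β-hairpin which, in these crystals at pH 7.5, adopts a position closely matching the open form of HIV-1.

Clear density means that the position is defined by the data, and the second crystal shows that it is reproducible. Our untagged construct also suits the question, because the mature hairpin is anchored by a salt bridge between the free amino group of Pro1 and a conserved aspartate, which an N-terminal extension would prevent.

We should ask whether the buffer simply selected the open state, since the HIV-1 hairpin responds to pH. The direction of that response matters. In HIV-1 crystals, acidic conditions favour the open form, while the closed form is favoured above about pH 7. Had we crystallised HTLV-1 in acid, an open hairpin would have told us little about its behaviour near neutrality. At pH 7.5, however, an HIV-like response would push it towards closure, and we find it open nonetheless. This pH is also close to that of the cytoplasm, so it is a relevant condition for the comparison.

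We can therefore place the HTLV-1 structure alongside the open HIV-1 structures, stating the pH with it. Whether the hairpin can also close under other conditions is a separate question, and the assignment does not depend on it. The conformation we have observed at near-physiological pH is open.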